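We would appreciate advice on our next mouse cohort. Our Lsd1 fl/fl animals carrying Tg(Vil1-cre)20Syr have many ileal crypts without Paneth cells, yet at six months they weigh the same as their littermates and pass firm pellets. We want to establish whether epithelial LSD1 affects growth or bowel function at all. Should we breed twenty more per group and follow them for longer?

More of the same mice would probably give the same answer. That transgene commonly misses a tenth or more of the epithelium, sometimes over a third, and the spared tissue seems to carry the animal. Removing LSD1 everywhere should impair weight gain and cause diarrhea. Not every lab sees the same pattern, so check your existing blocks for LSD1-positive patches now.

Then import JAX 021504. Breed it to your floxed stock and backcross Cre-positive heterozygotes to fl/fl, keeping Cre-negative fl/fl siblings as controls. Before committing to a cohort, stain Swiss rolls spanning duodenum to colon from several knockouts. Stromal nuclei should retain LSD1. The number of positive crypts divided by the number scored should be almost zero in each segment of each mouse. If patches recur, switch lines again.

Record weights from the second week of life and follow stool consistency. At sacrifice, repeat the scoring and look for lysozyme-positive crypts, which point to escape. Your present animals support only the claim that mice tolerate partial loss.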